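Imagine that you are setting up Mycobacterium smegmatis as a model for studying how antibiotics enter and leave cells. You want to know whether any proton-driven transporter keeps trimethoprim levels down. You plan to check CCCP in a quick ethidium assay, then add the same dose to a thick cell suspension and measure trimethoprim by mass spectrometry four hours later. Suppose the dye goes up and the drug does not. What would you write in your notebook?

If you wrote "proton-driven pumps are not involved", you might have just dismissed the protein you were looking for. In Mycobacterium abscessus, a CCCP dose that raises ethidium can leave linezolid unchanged, even though depleting the MmpL protein MAB_2303 raises it. We have another species and another drug, so take that as a reason to check.

Perhaps substrates differ in their sensitivity to the gradient. Perhaps CCCP fails in a long, dense incubation. So split one culture and measure both compounds, with and without CCCP, at the drug assay's density, medium and duration. If the dye stops responding, try fewer cells or titrate the CCCP.

Meanwhile, go after the genes. First, pick candidates, say from a transposon screen, and confirm that knockdown sensitizes the cells. Second, deplete each by inducible CRISPR interference for 18–24 hours. Bring along uninduced cells, a non-targeting guide and family members that were not hits.

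Third, fix half of each culture for an hour in paraformaldehyde, 2% for ethidium or 4% for LC-MS. CCCP should raise ethidium only in live cells, and a known wall defect should raise it in both. Verify that at 4% too.

Fourth, give cells at OD600 7.5 four hours with 20 µM drug, wash twice cold and run the LC-MS. Normalize both signals to an internal standard and calculate pellet signal / (initial medium signal × optical density).

Fifth, divide the depleted value by the undepleted one, separately for live and fixed cells, across biological replicates. A rise confined to live cells suggests efflux. A rise in both suggests leakiness. Check permeability separately with calcein AM.

Sixth, add back the guide-resistant operon, beside a similarly expressed, predicted inactive version. Measure the drug again, because growth can partly recover without its level detectably falling.

This route is workable, but it doesn't prove pumping, since fixation could hide an effect on entry. So write "no detectable CCCP effect", and take your proton-driven candidates forward to knockdown.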